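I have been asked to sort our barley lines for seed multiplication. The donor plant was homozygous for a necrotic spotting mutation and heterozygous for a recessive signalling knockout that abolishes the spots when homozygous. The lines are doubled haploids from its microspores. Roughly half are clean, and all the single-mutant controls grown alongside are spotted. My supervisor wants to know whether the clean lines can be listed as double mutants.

Could a clean line carry just one knockout copy? That matters in selfed families, because a normally recessive allele can suppress dominantly, as sid2 does in Arabidopsis atips1. Two thirds of the clean plants are then heterozygous.

But these are doubled haploids. Each line has either two knockout copies or none, so dominance cannot affect my reading. I expect clean and spotted lines in equal numbers, and the controls show that conditions induced spotting reliably. I will list the clean lines as double mutants and send them for multiplication.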